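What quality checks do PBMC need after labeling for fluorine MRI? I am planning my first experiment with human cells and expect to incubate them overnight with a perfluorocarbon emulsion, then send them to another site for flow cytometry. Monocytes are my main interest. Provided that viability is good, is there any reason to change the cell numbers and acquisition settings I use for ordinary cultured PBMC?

Labeled human PBMC can have normal overall viability and only about a tenth of the expected CD11b+CD14+ events. That is what happens with one emulsion used serum-free at 5 mg/mL for 20 hours before a few hours of shipping. How widely it extends is unsettled, so test your own protocol.

Give monocyte recovery its own check. Run labeled and unlabeled cultures from every donor through the same harvest and shipment. On the first pair, use counting beads with viability, CD45, CD11b, CD14, HLA-DR and CD33 stains. Count live monocytes independently of CD14, since a sparse CD14 gate cannot tell you how many remain. If the counts are comparable, confirm with more donors and drop CD14 from the gate if it is weak. If labeling lowers the count, budget from what you recover.

Meanwhile, expect 5–12% of your unlabeled CD11b+CD14+ frequency and plan for the low end. Extra events will improve precision without replacing any lost cells. For your first shipment, send the pair and acquire twenty times your usual number of live CD45+ singlets.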